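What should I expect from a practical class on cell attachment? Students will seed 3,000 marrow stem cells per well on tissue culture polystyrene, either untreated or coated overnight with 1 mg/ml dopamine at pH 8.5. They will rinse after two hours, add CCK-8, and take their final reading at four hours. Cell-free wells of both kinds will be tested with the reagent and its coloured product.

Any colour contributed by the coating will show in the cell-free wells, so that needn't concern you. Judging a sticky surface by total metabolism can be treacherous, because the total reflects multiplication as well as attachment. Contact with polydopamine can slow division, for reasons still unknown, turning an early advantage into a lower signal over 24–72 hours through fewer, normally active cells. Laboratories differ on this, so check it if you ever run a growth experiment.

A difference in division needs time to change cell numbers, however, and your class finishes at four hours. That is well inside the roughly 12-hour period when improved attachment dominates. Expect the coated wells to read higher, though the margin will depend on rinsing. Have students rinse consistently, subtract the matching blanks, and interpret the difference as attachment.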